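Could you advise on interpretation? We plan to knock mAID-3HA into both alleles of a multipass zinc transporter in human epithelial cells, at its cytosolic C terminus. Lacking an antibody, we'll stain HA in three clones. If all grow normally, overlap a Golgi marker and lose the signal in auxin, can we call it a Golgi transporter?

Your three clones share one attachment, and anything an attachment does to its carrier will recur in each. In budding yeast, the blue tag mTagBFP2 can give internal proteins a spurious surface ring, for unknown reasons, and a membrane marker merely confirms where that misleading signal lies.

Your Golgi marker has that limitation too, so you might call a delayed protein a resident. In one parasite transporter, mAID-3HA misplaces most of the protein despite normal growth, at an end that tolerates small tags. In human cells this remains a suspicion.

Before naming the organelle, make a matched knock-in with only 3HA, and co-stain both untreated lines for endoplasmic reticulum and Golgi. Take the location from the small tag, testing another tag position if it too marks the Golgi. After that comparison, use the degron line for depletion, with degron-free rescue.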